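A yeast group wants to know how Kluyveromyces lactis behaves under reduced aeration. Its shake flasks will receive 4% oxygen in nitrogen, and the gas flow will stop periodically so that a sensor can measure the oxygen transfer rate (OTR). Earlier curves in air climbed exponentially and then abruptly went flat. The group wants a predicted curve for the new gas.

Start from OTR = kLa × (C* − C), where kLa is the transfer coefficient. In air, the saturation concentration C* barely changes, so OTR stops abruptly when dissolved oxygen C nears zero. At 4%, equal uptake removes a fivefold larger share of headspace oxygen. C* therefore falls during closures and across cycles while demand rises.

Simply rescaling the air curve misses this. Draw a shoulder lasting hours, ending slightly below kLa × C* for the feed. Depletion is a likely but unproven cause of such rounding, so check the raw oxygen readings for dips and drift.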